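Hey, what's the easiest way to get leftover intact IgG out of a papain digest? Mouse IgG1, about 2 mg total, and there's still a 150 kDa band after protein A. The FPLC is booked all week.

I'd repeat the protein A step in high-salt, high-pH buffer. Mouse IgG1 binds protein A weakly in PBS, so intact antibody and Fc easily end up in the flow-through with your Fab.

- If the papain was soluble and hasn't been quenched, add iodoacetamide in excess over the cysteine, typically 20 to 30 mM, for 30 minutes in the dark.
- Mix the sample with at least an equal volume of 1.5 M glycine, 3 M NaCl, pH 8.9, or use a commercial mouse IgG1 binding buffer.
- Add about 0.5 mL of settled protein A resin equilibrated in that buffer, and rotate for an hour at room temperature.
- Spin out the unbound Fab, wash twice with one resin volume of binding buffer, and pool the washes with it.
- Exchange into PBS using a 10 kDa concentrator.

Check the input, flow-through and an acid eluate on a nonreducing gel beside undigested IgG. Fab should run at about 45 to 50 kDa. Keep every fraction until you've seen the result.

If the band survives and runs a little below the IgG control, it's probably F(ab')2, which papain can make from mouse IgG1 when reducing conditions are too mild. It has no Fc, so further Fc depletion won't help. Redigest a small aliquot with fresh papain and 10 to 20 mM fresh cysteine, after removing any iodoacetamide. For future batches, immobilized ficin with about 25 mM cysteine is a good way to make Fab from this subclass.

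If it really is intact IgG, use an Fc-specific anti-mouse IgG resin. I'd avoid protein G, which can also bind mouse IgG1 Fab, and 100 kDa spin filters, which separate these poorly. If your assay is sensitive to traces of bivalent antibody, it's still worth polishing by size exclusion next week.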